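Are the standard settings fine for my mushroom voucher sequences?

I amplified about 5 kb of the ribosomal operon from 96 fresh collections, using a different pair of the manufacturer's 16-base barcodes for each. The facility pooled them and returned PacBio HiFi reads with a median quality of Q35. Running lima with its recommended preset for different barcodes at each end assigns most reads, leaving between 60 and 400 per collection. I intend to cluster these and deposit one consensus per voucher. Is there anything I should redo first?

You can keep those assignments and carry on.

The time to distrust demultiplexing is when reads have something like 12–22% error, as older Nanopore reads do, and the tolerance has been widened to rescue more of them. A short barcode then routinely contains several errors, the search starts accepting wrong barcodes or neighbouring sequence, and enough foreign reads can enter a sample to spoil its consensus.

Your reads are HiFi at a median of Q35, or about three errors per 10,000 bases. Nearly every 16-base barcode will be read perfectly, and you used the preset designed for such data. You have no reason to tighten it or buy another run.

The ordinary workflow is enough:

1. Check the lima summary against your sample sheet, and retain the barcode pairs you actually used.
2. Trim the primers and put all reads in the same orientation.
3. Filter by quality and length. Keep the length window fairly wide, since fungal ribosomal operons vary and some contain introns.
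4. Cluster the reads within each collection and remove chimeras, which long PCR can produce on any platform.
5. Search a representative of each substantial cluster against a fungal reference database such as UNITE, using its ITS region. Moulds and yeasts living on a mushroom receive the same barcodes as their host, so choose the cluster consistent with the voucher.
6. Align that cluster's reads and call the consensus. A few dozen reads of this accuracy are normally ample.
7. Map the reads back and inspect positions with a well-supported alternative. These may be real differences among ribosomal copies or between nuclei, so record them.
8. Annotate the genes and spacers, and deposit each sequence with its voucher details, noting the read count and software settings.

Repeat a collection only if the expected fungus is missing or barely represented.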